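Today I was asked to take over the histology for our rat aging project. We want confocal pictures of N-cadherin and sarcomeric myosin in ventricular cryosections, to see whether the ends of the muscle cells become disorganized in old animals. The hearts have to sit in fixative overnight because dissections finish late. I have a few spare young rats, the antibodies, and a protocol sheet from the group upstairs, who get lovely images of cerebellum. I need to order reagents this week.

What catches my eye is that the sheet was written for brain, and my tissue is heart. It calls for 9% glyoxal with 8% acetic acid. In mouse heart, that mixture shrinks fibers and wipes out sarcomere staining, which I could mistake for aging. Just reducing the acid won't do, since even 0.8% can cut N-cadherin contrast severalfold.

I'll start with 3% glyoxal and no acid or ethanol, made from 15 mL of 40% stock and 185 mL PBS, and note its pH. I'll perfuse with PBS and then fixative, immerse overnight at 4°C, wash, and give one night each in 15% and 30% sucrose. Sections get an hour in PBS with 0.5% Triton X-100 and 0.2% Tween-20 before blocking.

This advice rests on limited mouse evidence, so the spare rats come first. I'll try acid and ethanol as separate additions, alongside brief and overnight paraformaldehyde. Then I'll compare peak-to-valley intensity across discs, look for gaps with eosin, and distrust any myosin that outlines the cell membrane.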